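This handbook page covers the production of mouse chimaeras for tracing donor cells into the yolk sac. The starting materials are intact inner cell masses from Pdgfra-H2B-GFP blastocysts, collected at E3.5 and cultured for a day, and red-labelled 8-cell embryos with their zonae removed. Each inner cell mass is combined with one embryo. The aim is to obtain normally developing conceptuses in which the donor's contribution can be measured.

1. After immunosurgery, find the green primitive endoderm layer under a fluorescence stereomicroscope. At this age it covers one face, with epiblast on the other.
2. Put both partners in M2 with 300 µg/ml phytohaemagglutinin, well apart, so that they cannot stick prematurely.
3. **Turn the green face against the blastomeres, with the epiblast pointing away, and nudge until they adhere.** This step decides the outcome. Endoderm left outside remains where trophectoderm belongs, giving embryos that can implant but do not reach term. Random pairing therefore wastes many donors.
4. Rinse in M2 and culture pairs singly in KSOM under oil. Recheck each one, because a loose inner cell mass could roll.
5. Reject embryos with green cells on the outer surface, since faulty embryos also cavitate.
6. Stain a pilot batch for CDX2 at 48 hours to verify that unbroken trophectoderm encloses every donor cell.
7. For yolk sac collection, transfer the aggregates at about 24 hours to the oviducts of day-one pseudopregnant females, so that development can continue.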